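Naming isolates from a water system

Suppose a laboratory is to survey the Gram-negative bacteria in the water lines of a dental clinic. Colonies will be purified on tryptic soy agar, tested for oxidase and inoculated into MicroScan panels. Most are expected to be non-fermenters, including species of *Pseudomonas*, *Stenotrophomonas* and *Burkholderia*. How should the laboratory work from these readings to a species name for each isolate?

The oxidase result forms part of the biotype code, so identical wells can yield two different names. A positive entry can turn *Stenotrophomonas maltophilia* into another non-fermenter, even at high probability. Some isolates of this species read positive with OxiSticks and then negative with Bactident, probably because the products differ. This is known for sheep blood agar cultures identified with LabPro 4.43, and is a risk to check on tryptic soy agar.

For each positive isolate that could be *S. maltophilia*, look up the biotype with oxidase positive and again with it negative. If the name switches to *S. maltophilia*, the entry is decisive, but the correct entry remains to be found. Test one fresh culture with the original product and a second product side by side. Include controls, read blind at each product's specified time, and record both results.

When both are negative, use the oxidase-negative biotype, counting 85% or more as high probability. When only one is negative, that biotype's name is provisional. Whenever either product reads positive, confirm the species by another method before adding it to the survey.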